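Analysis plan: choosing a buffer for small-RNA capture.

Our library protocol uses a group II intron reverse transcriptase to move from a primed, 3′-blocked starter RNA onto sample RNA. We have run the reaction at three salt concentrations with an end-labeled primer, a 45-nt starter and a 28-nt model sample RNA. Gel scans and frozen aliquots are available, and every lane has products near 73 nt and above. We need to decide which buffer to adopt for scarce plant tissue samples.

We will rank buffers by sequence-confirmed capture. The brightest 73-nt band could belong to the buffer that most favors side reactions, because the enzyme can enter another blocked starter internally or at its end, and free primer may initiate at template ends.

For each buffer, we will quantify every longer size region (I), excise it and sequence it with amplification that does not depend on the sample RNA. Among all reads from a region, c is the proportion beginning with a correctly primed, complete starter copy, and a is the proportion in which such a copy runs on into sample RNA. U is the completed, unswitched signal, including non-templated additions.

Percent capture is 100 × Σ(I × a) / [U + Σ(I × c)].

Each buffer gets its own fractions, since salt may change the mixture. The formula is unvalidated and amplification can bias it, so we will look for rough agreement with reactions lacking sample RNA. We will adopt the best buffer after weighting, and resolve close rankings with more reads and repeat reactions.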